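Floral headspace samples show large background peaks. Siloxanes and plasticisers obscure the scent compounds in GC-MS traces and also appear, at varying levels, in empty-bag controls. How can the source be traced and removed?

The likeliest sources are the bags, tubing and connectors, since variable empty-bag backgrounds suggest collection materials or handling. Siloxanes usually come from silicone, septa or cosmetics, and plasticisers from PVC, gloves and caps.

Run blanks in duplicate, adding one stage at a time: the instrument alone, solvent in a capped vial if used, an unused trap, the air line, then the bag. Fix the stage where the peaks appear.

- For bags, use polyester oven bags prebaked for a few hours at about 120 °C, or switch to glass.
- For air lines, use PTFE and metal fittings, filter incoming air through fresh charcoal, and put the suction pump after the trap.
- For traps, wash with clean solvent or condition Tenax TA at about 300 °C under inert gas, then store sealed.
- For vials, use PTFE-lined caps, pierce them once and avoid Parafilm.
- For the instrument, replace the septum and liner. Discrete peaks with m/z 73, 207, 281 or 355 suggest silicone contamination, whereas a baseline rising with temperature suggests column bleed.

Track phthalates with m/z 149. Keep a simultaneous empty-bag control in every batch, but avoid simple subtraction when blanks vary. Smaller bags holding more flowers will improve the signal, and extracted ions or deconvolution may rescue existing traces.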